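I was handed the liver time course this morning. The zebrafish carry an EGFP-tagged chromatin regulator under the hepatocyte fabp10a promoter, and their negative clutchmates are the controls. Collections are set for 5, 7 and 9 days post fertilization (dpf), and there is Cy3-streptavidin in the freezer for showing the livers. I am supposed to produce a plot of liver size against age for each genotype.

My first instinct is to trace everything in Cy3, since both groups can have that label. But what makes it bind? It finds the hepatocytes' own biotin, and this transgene could change their metabolism. With UHRF1 overexpression, livers stain at 5 dpf and go dark by 7, although EGFP shows they are still there. If ours do likewise, I would plot fading as shrinkage. Careful drawing would not help, and discarding dark larvae might leave me no carriers.

So I need both colors to survive. I will fix overnight in 4% paraformaldehyde, dehydrate into methanol, leave overnight at 4°C, and rehydrate. Then I will block in 3% BSA for 90 minutes and stain with 1:500 Cy3-streptavidin overnight at 4°C, processing the genotypes together. I must avoid peroxide, and I will use anti-GFP if the green is lost.

At each age I will image the left side in both channels. Green liver without red, when clutchmates stain well, goes down as a separate phenotype. If red fills every liver at every age, I can simply use it throughout.

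Otherwise I will trace carriers in EGFP and clutchmates in Cy3 at all ages, but first I have to show that those outlines are interchangeable. Provided that 5 dpf carriers show both, I will trace their left lobes once per channel, hiding the other outline and avoiding gut and yolk. Each fish gives d = ln(EGFP area / Cy3 area). I want the confidence interval of exp(mean d) near one, and no slope of d against size. A few percent of mismatch would be tolerable if I care about a reduction of a third. Poor agreement means sections, or crossing an independent reporter into both groups.

The precedent is only one model, and the promoter could fall silent later, so I will check some 9 dpf livers anatomically. My axis will say projected left-lobe area, and the legend will give each group's label.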